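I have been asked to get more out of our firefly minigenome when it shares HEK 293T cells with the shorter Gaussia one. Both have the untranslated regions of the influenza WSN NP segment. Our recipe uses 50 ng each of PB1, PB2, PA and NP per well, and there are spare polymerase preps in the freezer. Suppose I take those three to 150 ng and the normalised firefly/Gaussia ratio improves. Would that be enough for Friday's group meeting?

A ratio can improve while both of its signals fall. In this system, extra polymerase without NP lowers raw expression, particularly firefly, while shifting the normalised ratio towards balance. I could end up presenting a loss as a rescue.

Raising NP with the polymerase does increase firefly, so I need more NP plasmid as well. I will run all four at 50, 100 and 150 ng each, levelling total DNA with pUC18. On Friday I will show the raw counts and claim recovery only for doses where co-transfected firefly exceeds its 50 ng baseline.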